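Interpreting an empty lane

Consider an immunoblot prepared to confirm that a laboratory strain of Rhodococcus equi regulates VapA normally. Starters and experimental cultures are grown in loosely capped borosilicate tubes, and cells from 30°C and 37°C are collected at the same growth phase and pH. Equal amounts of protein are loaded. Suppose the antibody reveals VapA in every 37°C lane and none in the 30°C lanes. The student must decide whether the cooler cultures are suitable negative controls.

The cooler cultures are suitable, and the blot has its conventional meaning: VapA production depends on temperature. A 30°C control can be compromised by growth in certain plastic vessels, which activate the gene despite the low temperature. Borosilicate is glass, so that influence is absent here, and no testing of tube lots is called for.

An empty lane is assessed in three steps. First, inspect a total-protein stain of the membrane to establish that the sample was loaded and transferred. Second, confirm that the signal in the warmer samples lies at the expected position, which shows that detection worked. Third, compare all lanes on the same membrane at the same exposure. When these checks are satisfied, the student reports VapA as detected at 37°C and undetected at 30°C, and uses the controls as planned.

Undetected protein does not imply a completely silent gene. RT-qPCR normally finds a little vapA transcript in such cultures. Nor can an exact fold change be calculated from this blot, because the lower value falls below the detection limit.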